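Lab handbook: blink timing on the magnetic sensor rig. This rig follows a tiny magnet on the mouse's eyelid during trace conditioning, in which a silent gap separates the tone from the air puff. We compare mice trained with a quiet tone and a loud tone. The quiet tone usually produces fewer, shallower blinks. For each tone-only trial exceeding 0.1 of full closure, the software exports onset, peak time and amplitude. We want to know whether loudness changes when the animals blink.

The shallower blinks are the detail that matters. The sensor also registers small, randomly timed twitches, which make up more of the detections when learning is weak. Both onset and peak can then look mistimed.

1. Keep trials with a steady baseline, because drift distorts size and latency.
2. Plot amplitude against both latencies for each tone. Twitches show up as low points strewn across the window.
3. Fit `latency ~ tone + amplitude + factor(session) + (1|mouse) + (1|mouse:session)` as the main analysis, once for onset and once for peak. This is the essential step, since it compares blinks of equal size.
4. Leave amplitude uncentered within mice and groups, or the size difference between tones goes unadjusted.
5. Confirm that the amplitude ranges overlap, because otherwise the model extrapolates.
6. Refit with a cutoff above the twitches, chosen with group labels hidden. A gap surviving among large, similar blinks supports a true timing change.
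7. Also report the fit without amplitude, because loudness could alter size and timing together, and adjustment could conceal that.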